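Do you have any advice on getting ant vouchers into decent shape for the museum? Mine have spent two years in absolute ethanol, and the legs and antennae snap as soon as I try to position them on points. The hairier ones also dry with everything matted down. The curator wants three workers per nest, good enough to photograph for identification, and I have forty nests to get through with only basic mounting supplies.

Rehydrate them before mounting, since absolute ethanol makes ants brittle. Try this on a few spares first, and leave some workers from each nest in absolute ethanol for DNA.

- Move four or five workers per nest into 70% ethanol overnight. If they remain stiff, give them 15 to 60 minutes in warm water with a drop of detergent, then rinse. Stubborn ones can spend a day or two in a sealed box over damp tissue.
- Arrange them while wet, easing the legs down and away from the body so that the mesosoma and waist are visible, and keeping the antennae clear of the face.
- For hairy species, follow the detergent wash and rinse with a few minutes in absolute ethanol, then lift the hairs with a fine brush as they dry. Persistent matting usually means grease, which a few hours in acetone should remove. Pose them first, because both solvents stiffen the joints again.
- Glue the point beneath the middle and hind coxae with water-soluble glue, with the head facing away from you when the point faces left.

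Work in batches of five to eight nests, keeping a pencil label with each nest throughout. Show the curator your first batch before doing the rest, and accept an awkward leg if it hides nothing diagnostic.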